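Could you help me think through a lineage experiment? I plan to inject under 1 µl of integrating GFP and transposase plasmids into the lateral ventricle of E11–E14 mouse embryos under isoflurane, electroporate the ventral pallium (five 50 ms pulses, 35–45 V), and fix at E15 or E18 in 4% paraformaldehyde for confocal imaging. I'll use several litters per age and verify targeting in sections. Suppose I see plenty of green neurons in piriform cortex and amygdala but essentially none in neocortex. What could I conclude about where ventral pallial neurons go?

An empty neocortex is informative only if migrants would have been labelled and able to travel, so I would first ask whether electroporation misses or stalls them. It would have to do so almost completely, across several ages, while sparing the neurons reaching piriform cortex and amygdala. That is unlikely. The same method applied to the ganglionic eminences labels interneurons that migrate tangentially all the way into neocortex, and your integrating reporter avoids dilution in dividing progenitors. Fixing at both E15 and E18 also makes slow or short-lived migrants harder to miss.

The more realistic limit is coverage. Cells that left the ventricular surface before electroporation, including some of the earliest Cajal-Retzius cells, will be unlabelled, as will progeny from rostrocaudal levels you didn't hit. This sets the scope of your claim without undermining what you see.

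With targeting confirmed, you can reasonably conclude that ventral pallial progenitors labelled at E11–E14, at the levels sampled, supply neurons to piriform cortex and amygdala and contribute few or none to neocortex by E18. That is good evidence against a substantial tangential migration into neocortex from those progenitors, although it leaves open an earlier-born or very rare population.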